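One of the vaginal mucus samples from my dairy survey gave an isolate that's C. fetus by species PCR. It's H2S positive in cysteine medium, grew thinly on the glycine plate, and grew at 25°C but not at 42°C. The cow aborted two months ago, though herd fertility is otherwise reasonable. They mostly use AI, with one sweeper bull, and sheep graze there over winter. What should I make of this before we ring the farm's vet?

The subspecies is still open. Sheep contact and an isolated abortion favor subsp. fetus, but even good growth on the usual 1% glycine plate wouldn't establish it. Venerealis biovar intermedius can tolerate up to 1.1% and also produces H2S, and those temperatures don't reliably separate them.

1. Retest on a glycine series, say 1.0, 1.1, 1.2 and 1.3%, with a pure, standardized inoculum and a glycine-free plate. Require growth above 1.1% for presumptive fetus. That cutoff is provisional, so include genetically typed fetus, venerealis and intermedius controls.
2. Freeze the isolate and send it for reference typing by ISCfe1 PCR or, ideally, sequencing, since subspecies PCRs occasionally mislead.
3. Ring now with "C. fetus, subspecies pending, venerealis not excluded", explaining that this doesn't establish why she aborted.

Ask whether the bull served her and whether his cows return to service more often. If either applies, rest him and take preputial samples. Confirmed fetus usually needs only abortion hygiene and monitoring, whereas venerealis needs a herd investigation and may be notifiable.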